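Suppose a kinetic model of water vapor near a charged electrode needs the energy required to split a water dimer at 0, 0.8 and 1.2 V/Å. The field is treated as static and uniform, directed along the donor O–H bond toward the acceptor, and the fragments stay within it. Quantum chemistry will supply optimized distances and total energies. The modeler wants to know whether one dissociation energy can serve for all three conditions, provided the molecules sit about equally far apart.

Start with what each computed energy contains. A free molecule, relaxed with its dipole along a field F, has energy E(F) = E(0) − S(F), where S is its own stabilization by the field. The dimer lies below two such molecules by the binding energy, so

D(F) = 2E(F) − E_dimer(F).

Substituting zero-field molecules gives

2E(0) − E_dimer(F) = D(F) + 2S(F).

The extra term is stabilization that the fragments keep after separating, so it does not belong in the cost of splitting them.

Distance cannot supply D either. It locates the energy minimum without giving its depth. In the water dimer, binding increases beyond roughly 0.5 V/Å, although the hydrogen-bond length hardly moves until around 2 V/Å.

Because the fragments relax, D includes their changes of shape and orientation, as an overall dissociation energy should.

One constant therefore will not serve. Optimize the dimer and an aligned water molecule at each of the three fields, using the same level of theory, and give the kinetic model a separate D(F) for each.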